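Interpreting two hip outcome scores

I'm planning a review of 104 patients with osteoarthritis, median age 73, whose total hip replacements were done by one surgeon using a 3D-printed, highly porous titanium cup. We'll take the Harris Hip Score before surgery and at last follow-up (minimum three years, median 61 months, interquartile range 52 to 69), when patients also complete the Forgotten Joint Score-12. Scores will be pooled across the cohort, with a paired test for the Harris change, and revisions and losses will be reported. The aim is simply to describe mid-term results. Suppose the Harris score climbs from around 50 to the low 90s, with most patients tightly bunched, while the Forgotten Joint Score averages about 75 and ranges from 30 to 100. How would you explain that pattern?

The two instruments ask different things. The Harris score mainly rewards freedom from pain and basic function, so most successful replacements approach its maximum. The Forgotten Joint Score asks how often the patient notices the hip, a harder test that still separates people who walk comfortably.

Unequal follow-up could contribute if scores were changing quickly. However, most recovery occurs within one or two years, everyone is at least three years out, and half were seen within a 17-month window. Drift of a few points with ageing could not produce a 70-point range. Both scores are also collected at the same visit, so timing explains little of their contrast. Revisions and losses could flatter both averages, but they will be reported and would not readily explain the different spreads.

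The pattern is best explained by the Harris score's ceiling effect. The cohort has improved substantially and has good mid-term pain relief and function, while joint awareness varies from a completely forgotten hip to one noticed often. A mean of about 75 is compatible with successful replacement, and the scales are not interchangeable point for point. Pooling is reasonable for this descriptive aim, ideally with medians and the proportion at each maximum.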